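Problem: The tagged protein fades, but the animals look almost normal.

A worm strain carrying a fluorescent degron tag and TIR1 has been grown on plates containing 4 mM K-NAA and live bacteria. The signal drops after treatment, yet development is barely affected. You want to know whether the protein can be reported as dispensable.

Possible cause: The outcome may depend on the auxin. Some targets give much milder defects on K-NAA (potassium naphthaleneacetate) than on natural auxin, IAA, even though K-NAA degrades them quickly. The reason is unknown, and neither compound wins for every target. Repeating the same plates cannot expose this.

Action: Score development on K-NAA and IAA side by side, at 1 mM and at your current dose. Include an untagged strain throughout. Pair K-NAA with plain agar and IAA with matched ethanol, calculated by multiplying the stock's ethanol percentage by the ratio of final to stock auxin concentration.

Check residual protein as well. Divide background-subtracted fluorescence in the relevant cells by the untreated mean.

Caution: A new defect on 4 mM IAA could reflect scarce food. Free naphthaleneacetic acid in ethanol is an unlikely remedy, because it too can give poorer lawns than the aqueous salt. Support for this is only qualitative, so examine your own identically seeded plates. Where lawns are unequal, reduce the dose or feed equal portions of concentrated bacteria before drawing a conclusion.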